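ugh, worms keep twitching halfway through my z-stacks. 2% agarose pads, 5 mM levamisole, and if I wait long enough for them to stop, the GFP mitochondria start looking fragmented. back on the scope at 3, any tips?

I'd switch to stiffer pads with polystyrene beads, so you can image straight away. The fragmentation is probably stress from prolonged levamisole exposure, plus low oxygen under the coverslip.

1. Before 3, make 10% agarose pads in M9 and keep them humid. The agarose sets quickly, so press it flat while very hot.
2. Add about 0.5 µL of 0.1 µm polystyrene beads (2.5% suspension), pick in five to ten worms and lower the coverslip without sliding it. Excess liquid lets them wriggle. If they still twitch, include 1 mM levamisole.
3. If you can't borrow beads, use 5% pads with your usual levamisole in both pad and drop, since a plain pad dilutes the drug.
4. Mount one slide at a time, carry over as few bacteria as possible, leave it unsealed and aim to finish within 10 to 15 minutes.
5. Shorten each stack by cropping tightly, dropping averaging and taking roughly 0.5 µm steps through just the cells nearest the coverslip. Keep excitation low and find worms in brightfield, because blue light both provokes movement and damages mitochondria.

Snap a freshly mounted, drug-free worm as your reference. If unimaged worms fragment later, shorten the time on the slide, and if only imaged ones do, cut the light. Immediate fragmentation suggests squashing, so try a softer pad.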